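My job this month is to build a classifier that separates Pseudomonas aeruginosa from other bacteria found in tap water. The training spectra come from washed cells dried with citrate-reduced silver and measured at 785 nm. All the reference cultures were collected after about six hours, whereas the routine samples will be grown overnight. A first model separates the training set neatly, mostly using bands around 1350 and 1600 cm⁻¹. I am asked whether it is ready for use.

Spectra like these arise as cells dry against silver and apparently spill the small molecules they contained at harvest. Washing removes the broth but leaves that store, which can include pyocyanin awaiting secretion. My model may therefore have learned a passing metabolic state.

I might expect overnight cultures to be easier because they are greener. However, pyocyanin can swamp a late exponential spectrum and be negligible in washed stationary cells from strongly coloured broth. Other isolates may show nucleobases instead. Either case could make the model miss the species, and cross-validation within the present set would not expose the timing problem.

First I'll match the influential bands against full pyocyanin and nucleobase spectra on our colloid. Next I'll start several isolates at optical density 0.15, collect them at roughly 3, 6 and 24 hours, and equalise density before washing, with triplicates on three days. I'll choose one reproducible harvest stage for both training and routine use, then test on held-out isolates and days. This timing has thin support, so it must be established in our own medium before I approve anything.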